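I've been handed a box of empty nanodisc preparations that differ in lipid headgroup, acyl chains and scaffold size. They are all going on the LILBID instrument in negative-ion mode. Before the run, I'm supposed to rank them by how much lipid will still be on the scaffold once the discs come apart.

My instinct is to put the anionic, hydrogen-bonding lipids on top, but those headgroups buy no extra retention here, perhaps because the scaffold mostly touches tails. I'll sort by chains first. Dioleoyl PC, PG and PS share the top rank, and saturated PC belongs close beside them. Dimyristoyl PG goes well below, at roughly half. Smaller scaffolds move the dimyristoyl samples down a few lipids more. The evidence is limited, so I'll check my ranking with replicates at one laser energy and otherwise ignore gaps of a lipid or two.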